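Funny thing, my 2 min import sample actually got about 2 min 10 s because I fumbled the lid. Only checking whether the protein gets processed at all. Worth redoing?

No, there's no need to redo it. An extra ten seconds makes no difference to whether the protein gets processed, so note the actual time and run the gel.

Load some input alongside so that you can spot the smaller mature band, plus a sample without membrane potential if you have one, to show that the shift depends on import. If you see little or no processing, try 15 to 20 minutes before calling it negative, since two minutes is short for a slow precursor.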